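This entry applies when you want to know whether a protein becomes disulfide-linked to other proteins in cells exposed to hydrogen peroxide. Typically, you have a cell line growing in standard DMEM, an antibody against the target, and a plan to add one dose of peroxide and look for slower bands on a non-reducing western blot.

1. Grow the cells beforehand in low-glucose DMEM (1 g/L). The usual 4.5 g/L can leave complexes undetectable, probably because glucose fuels their reduction.
2. Pilot overnight against several days of adaptation, since the time needed is unknown.
3. Add peroxide in low-glucose medium too. Moving high-glucose cells into PBS just for the exposure does not recover the signal.
4. Keep parallel high-glucose dishes and untreated controls in both media. The evidence is limited to tagged p53 in HEK293T cells, so check how your own target responds.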